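When is it too early to call something a success? I've been reading about Arabidopsis repair mutants whose chromosomes look whole in the first meiotic division and fall to pieces in the second. Broken fragments are probably held against their sisters until then. Good appearance vouches for nothing that hasn't yet been put to the test.

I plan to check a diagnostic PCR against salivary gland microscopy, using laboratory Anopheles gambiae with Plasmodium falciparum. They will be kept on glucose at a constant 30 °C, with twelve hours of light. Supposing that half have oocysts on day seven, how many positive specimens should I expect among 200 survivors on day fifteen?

My instinct says 100, but that forecasts an ending from a midpoint, and so assumes that nothing fails in between. Oocysts are my first division, and gland invasion is my second. I would overestimate my positives and plan a validation that they couldn't support.

The plants can't tell me the size of the error. That is a fact about this pairing: heat keeps eliminating infections after establishment, and conversion to gland sporozoites, nearly complete in moderate warmth, drops sharply past 28 °C to about 14% at 30 °C. So I'll pencil in 200 × 0.5 × 0.14, or about fourteen, treating that as a thinly supported guess. Waiting won't help much, since successful infections are mostly mature by day eleven. I'll first follow a pilot batch to its gland plateau, divide by its oocyst prevalence, and plan with that conversion as a separate factor.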